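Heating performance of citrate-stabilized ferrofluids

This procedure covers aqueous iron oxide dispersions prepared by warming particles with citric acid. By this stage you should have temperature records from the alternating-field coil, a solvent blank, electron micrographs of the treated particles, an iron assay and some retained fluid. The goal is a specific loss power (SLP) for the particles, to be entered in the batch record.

1. Base SLP on each batch's magnetic mass. Etching often leaves roughly half the assayed iron in dissolved or ultrasmall forms that give negligible heat.
2. Sweep a sealed volume V of final fluid to 5 T at 250 K. Freezing immobilizes the particles.
3. Deduct the water and holder background, then take the high-field line's zero-field intercept, m₀. This rejects paramagnetic iron.
4. Compute c = m₀/(σV) in SI units, giving mg/mL. Match the specific magnetization σ to bare cores of the observed size (about 50 A·m²/kg at 7–8 nm), because bulk values inflate SLP.
5. Calculate SLP = heat capacity × dT/dt ÷ (c × heated volume), with mass in grams. Correct for blank heating and losses, as both distort the slope.
6. Check F = 0.70c/(total iron concentration). A citrate-free control far from one signals a faulty σ or calibration.
7. Record F, amplitude, frequency and σ with its uncertainty, so others can compare results.
8. If magnetometry is unavailable, write "per total iron", because that value is only a lower bound on heating per gram of magnetic iron.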